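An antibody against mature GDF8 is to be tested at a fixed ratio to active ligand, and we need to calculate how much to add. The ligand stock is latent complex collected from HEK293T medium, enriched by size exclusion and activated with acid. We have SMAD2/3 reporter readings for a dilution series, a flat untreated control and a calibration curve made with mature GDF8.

Acid activates ligand, L, and possibly host material, B. Both start silent and dilute together. Assuming additivity, the response at dilution factor d is R = f((L + B)/d), where f is the calibration curve. Direct interpolation therefore returns L + B.

Adding 100 nM GASP1 selectively blocks L, leaving R′ = f(B/d). Hence, below saturation:

L = d × [f⁻¹(R) − f⁻¹(R′)].

Base the antibody dose on L, in activity equivalents. Check that GASP1 silences the standard, that B resembles an acid-treated empty-vector purification, and that the protease TLL2 elicits GASP1-sensitive signaling without acid.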